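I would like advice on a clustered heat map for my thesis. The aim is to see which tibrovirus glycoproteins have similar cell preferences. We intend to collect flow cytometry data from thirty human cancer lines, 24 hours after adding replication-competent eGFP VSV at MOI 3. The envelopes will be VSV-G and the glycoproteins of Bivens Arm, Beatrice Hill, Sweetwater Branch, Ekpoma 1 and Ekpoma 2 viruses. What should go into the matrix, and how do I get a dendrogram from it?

Fill the matrix with the percentage of eGFP-positive cells, treating VSV-G as an ordinary sixth column.

It is tempting to express each row relative to VSV-G, but that envelope fails in some lines that others infect well. RXF-393, for instance, resists it while admitting the same core through Bivens Arm or Beatrice Hill virus G. Ratios in such a row become enormous and can dominate the tree. To see why, imagine two envelopes at 60% and 30%. Against a VSV-G value of 60%, their scores differ by 0.5. Against 1%, they differ by 30. Deleting the row is also a loss, because such lines help distinguish envelopes.

Measure all 180 combinations, gating on uninfected cells of each line. Retain every row with at least one strong signal, whichever column it falls in. Show uniformly weak rows separately as unresolved, since they do not reveal where infection stops.

Then compute the distance between each pair of envelopes as one minus the correlation of their percentages across retained lines, and build the dendrogram by average linkage.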